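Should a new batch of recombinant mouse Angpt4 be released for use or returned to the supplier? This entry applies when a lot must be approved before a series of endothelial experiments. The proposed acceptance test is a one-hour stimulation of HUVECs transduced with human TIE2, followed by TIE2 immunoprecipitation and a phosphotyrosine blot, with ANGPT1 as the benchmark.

Passing or failing a lot on band strength risks returning good protein, since active mouse Angpt4 gives a relatively low signal in this test. It nevertheless produces spots of phosphorylated TIE2 at cell-cell junctions, so base acceptance on those.

Expose confluent transduced cells to the lot at 500 ng/ml for one hour, next to unstimulated and ANGPT1 wells. Label phospho-Tyr992 TIE2 and total TIE2, and take confocal images. Over repeat runs, outline a few hundred junctions per condition from randomly selected cells, and calculate phosphorylated divided by total signal. Also blot sister cultures with that phospho-Tyr992 antibody, because it remains to be seen whether a matched blot is enough.

If ANGPT1 fails, repeat the run. If ANGPT1 works but the lot is negative in both assays, hold it and test for lumen enlargement in HUVEC spheroids in aprotinin-free fibrin, using 500 ng/ml for 24 hours. If the junctional ratio is reproducibly above the unstimulated value, release the lot as active, even with a faint band.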